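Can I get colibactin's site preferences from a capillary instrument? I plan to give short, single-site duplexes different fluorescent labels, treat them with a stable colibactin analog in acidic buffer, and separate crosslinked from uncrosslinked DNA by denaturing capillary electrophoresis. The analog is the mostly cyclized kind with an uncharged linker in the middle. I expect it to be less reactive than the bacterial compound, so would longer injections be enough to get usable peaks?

Bigger peaks will not tell you whether you are ranking the right sites. At pH 5, that kind of analog robustly crosslinks sites with two central GC pairs, while bacterial colibactin at pH 7.4 almost completely fails on them. A capillary will record that reversal as faithfully as a gel.

Start with two duplexes, one carrying an AT-rich colibactin site and one with both central pairs changed to GC. A single change is a poor test because colibactin tolerates it. Expose both to producing bacteria, with an isogenic nonproducer control. Treat them separately with the analog, both in your acidic buffer and in the bacterial medium, with vehicle controls. Keep all doses subsaturating.

Calculate percent crosslinking as 100 × crosslinked peak area / (crosslinked + uncrosslinked peak area), and compare the order of sites within each agent. If the orders agree, extend to central, reacting and flanking substitutions and map the reacting bases. Until both rankings and bases match, load your capillary with bacterially treated DNA for any claim about colibactin.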